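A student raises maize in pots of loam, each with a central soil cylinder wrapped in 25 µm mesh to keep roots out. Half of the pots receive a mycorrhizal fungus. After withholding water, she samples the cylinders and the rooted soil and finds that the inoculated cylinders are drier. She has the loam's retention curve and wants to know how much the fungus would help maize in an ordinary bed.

**Why might the treatment difference overstate the help?**

A bed contains no mesh. Drying loam probably shrinks away from the wrapping, leaving a partial air gap that traps water in controls. Hyphae spanning it may only reinstate the flow a bed would allow.

**What should she measure before extrapolating?**

She needs the barrier's effect in her own soil, since few soils have been tested. She should saturate replicate 5 cm fungus-free cores at pot density, half with mesh across the middle. As their tops evaporate, she weighs them twice daily and logs tensiometers 1.25 cm above and below the middle. A wider potential gap with mesh at similar flux reveals a barrier.

**How does she then judge her cylinders?**

She converts rooted-soil moisture to potential, treats it as the upper reading, and converts each core type's corresponding lower reading to moisture. Controls should match the mesh value, allowing for scatter, distance and drying rate. Inoculated cylinders matching the no-mesh value show no detectable depletion beyond that of undivided soil. Only drier ones suggest more.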